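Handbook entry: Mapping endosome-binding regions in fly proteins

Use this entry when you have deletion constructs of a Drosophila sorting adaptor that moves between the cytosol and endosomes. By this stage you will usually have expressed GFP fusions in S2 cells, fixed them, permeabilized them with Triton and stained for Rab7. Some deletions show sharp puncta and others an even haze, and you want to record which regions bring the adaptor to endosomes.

Fixed images show only the protein that survived processing. When cytosol washes out, a tiny bound remnant can look normal, even beside hazy mutants. Processing can also remove genuine puncta. Classify regions only after measuring live.

1. Match expression near endogenous levels, because excess protein can saturate binding sites.
2. Image living cells by confocal with a separate endosome marker. Keep cytosol detectable and puncta unsaturated, since both enter the calculation.
3. Mask endosomes from the marker alone, using one rule, so that constructs cannot define their own targets.
4. Subtract background and calculate 100 × summed GFP inside the mask / summed whole-cell GFP. This share counts the unbound protein too.
5. Compare 20–30 cells per construct, across independent transfections, with wild type and free GFP, which reveals cytosolic overlap.
6. Test rescue after depleting the native adaptor, because location does not establish function.
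7. Compare every construct live and processed, since labs report mixed results and yours may be unaffected.

Until then, record each region's role as unresolved.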